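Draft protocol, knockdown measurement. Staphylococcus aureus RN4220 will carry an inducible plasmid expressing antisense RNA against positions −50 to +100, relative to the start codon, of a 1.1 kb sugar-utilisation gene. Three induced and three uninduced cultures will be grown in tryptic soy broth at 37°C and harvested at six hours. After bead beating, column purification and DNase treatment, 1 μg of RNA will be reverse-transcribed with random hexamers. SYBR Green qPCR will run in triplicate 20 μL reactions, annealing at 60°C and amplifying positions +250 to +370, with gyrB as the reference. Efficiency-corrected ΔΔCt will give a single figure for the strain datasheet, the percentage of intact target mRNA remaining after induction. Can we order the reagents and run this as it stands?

My first concern would be counting the antisense RNA itself, since random hexamers copy both strands. But it ends at +100 and your amplicon starts at +250, and plasmid readthrough would run into vector sequence, so that concern goes away. Glucose in tryptic soy broth could repress a sugar-utilisation gene, but it will probably be largely spent by six hours, and both arms share the medium. DNase treatment, gyrB and efficiency correction are reasonable choices, and nothing stated suggests that induction would shift the reference.

The harder question is whether the assay measures what the datasheet will claim. It counts any RNA containing +250 to +370, whether or not the rest is attached. Your antisense pairs with the ribosome-binding site and early coding region, where it can block translation and invite RNase III cleavage. A cut there destroys the intact message while leaving your amplicon, at least 150 nucleotides downstream, untouched.

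Would that downstream piece disappear quickly enough for this not to matter? It might, because S. aureus has RNase J, and untranslated RNA is often unstable. But its lifetime is unknown here, and laboratories report mixed results on whether such pieces linger. If it persists, you would overstate the intact message and understate the knockdown, with tight replicates and clean melt curves giving no warning.

Moving the amplicon into the paired region would bring back the antisense signal. Spanning that region would be better, but needs enough transcribed leader upstream of −50 for a primer, which you may not have. Separating the RNA by size avoids both difficulties.

So I would not run it as it stands for that figure. I am sure this amplicon alone cannot establish intactness, although a persistent fragment is only a risk. Order the reagents, add a northern blot of the same six RNAs with a strand-specific probe covering +250 to +370, and take the datasheet percentage from the loading-normalised full-length band.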